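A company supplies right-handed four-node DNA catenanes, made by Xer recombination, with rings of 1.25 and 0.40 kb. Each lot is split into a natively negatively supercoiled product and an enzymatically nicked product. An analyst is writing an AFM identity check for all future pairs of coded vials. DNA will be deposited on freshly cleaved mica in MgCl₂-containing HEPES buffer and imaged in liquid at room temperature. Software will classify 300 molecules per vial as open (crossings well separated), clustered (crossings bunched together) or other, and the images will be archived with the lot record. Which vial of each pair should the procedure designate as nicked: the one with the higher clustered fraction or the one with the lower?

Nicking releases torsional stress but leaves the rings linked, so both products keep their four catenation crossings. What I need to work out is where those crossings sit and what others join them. As a molecule lands on mica, magnesium holds it loosely enough to rearrange while it flattens. A closed ring keeps its linking deficit, but can move it from writhe into twist. These small rings have few supercoils to begin with, so I cannot count on their compactness in solution surviving in the image.

Could anything bunch the nicked form instead? Right-handed interlinking encourages positive writhe in the large ring. With a nick, that ring is free to fold over and draw the crossings together, whereas negative supercoiling opposes the fold.

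That leaves two competing effects whose sizes I cannot calculate from these facts. The outcome had to be measured experimentally: with magnesium, most plectonemic crossings tend to disappear, and the nicked catenanes more often look clustered. The evidence is narrow and the mechanism unconfirmed, so I would not extend it to other links or surfaces.

I would designate the vial with the higher clustered fraction as nicked. Because a reversed rule would mislabel every lot, I would image one gel-identified pair before issuing the procedure.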